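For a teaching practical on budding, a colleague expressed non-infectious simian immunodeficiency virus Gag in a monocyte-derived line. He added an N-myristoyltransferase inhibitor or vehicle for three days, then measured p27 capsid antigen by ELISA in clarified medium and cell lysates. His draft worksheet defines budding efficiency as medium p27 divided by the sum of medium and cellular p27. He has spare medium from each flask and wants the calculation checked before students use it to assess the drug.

The calculation treats all extracellular p27 as budded material, which is unsafe with this drug. Gag that cannot bind membranes may still leave cells in soluble form, and ELISA counts it. His efficiency could therefore increase while budding stops. This reversal can occur with HIV-1 Gag, but the evidence is limited, and he must check whether the simian protein behaves similarly.

He should first confirm that the dose reduces clickable myristate labeling without harming viability, since dying cells also shed Gag. Next, he should clear the spare medium at 3,000 g for 10 minutes and reserve some for ELISA. The essential addition is to spin the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C and blot equal proportions of the pellets.

The worksheet should ask for three treated-to-vehicle ratios: total supernatant p27, pelleted Gag and cellular Gag. Students should judge budding from the pellet. If total antigen rises while pelleted Gag falls and cellular Gag holds steady, they should infer blocked assembly with soluble release. Assaying the layer above the cushion would test that inference.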